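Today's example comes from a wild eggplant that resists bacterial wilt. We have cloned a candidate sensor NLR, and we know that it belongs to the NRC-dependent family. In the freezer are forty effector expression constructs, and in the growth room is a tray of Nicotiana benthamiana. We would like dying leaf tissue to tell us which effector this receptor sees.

Most people would use wild-type leaves and borrow their NRC helpers, but an imported sensor can set those helpers off with no effector present. Everything then dies, sometimes even with a milder promoter. So try the sensor by itself. If wild type dies and nrc2/3/4 plants survive, swap the helpers. Working in the mutant, identify an NRC from our wild eggplant that remains silent beside the sensor, and verify its activity with a known recognition pair. Then infiltrate mutant leaves with that helper, the sensor and each effector in turn. Now death can report recognition.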